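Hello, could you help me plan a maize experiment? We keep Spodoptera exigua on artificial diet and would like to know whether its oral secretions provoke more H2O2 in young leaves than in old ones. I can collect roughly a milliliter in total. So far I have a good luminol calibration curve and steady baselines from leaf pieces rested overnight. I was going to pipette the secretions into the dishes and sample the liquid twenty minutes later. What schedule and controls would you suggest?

The most valuable change is to prepare dialyzed secretions and test how they affect the light reaction. Crude secretions of another caterpillar, Mythimna loreyi, dim luminol even at 1:500, enough to conceal the whole burst from rice strips. That knowledge comes from one insect on one crop, so your pairing needs its own check.

Start by moving larvae onto maize for at least three days, then collect from late instars. Put a little aside untreated. Centrifuge the remainder for 10 minutes at 14,000 × g and 4°C, and note how much supernatant you have.

Load it into 3.5 kDa dialysis tubing and leave it overnight in a large bath of cold water, replacing the water several times. Save the contents of the bag, measure their volume, and store portions at −80°C. The spin, schedule and storage are adjustable defaults. Don't substitute boiling or sterile filtering, which are unlikely to remove a small inhibitor, or extra dilution, which costs you elicitor too.

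Before using any leaves, set up water, crude material and dialyzed material at working strength, each with and without 2 µM H2O2. Read after five minutes. Divide the increase caused by the spike in each preparation by the increase in water. You want a ratio close to one. If the dialyzed material falls well short, continue dialysis and calibrate with standards containing it.

Next, confirm that it stimulates rested maize pieces, starting at 1:100. Allow for swelling by multiplying one hundredth of the assay volume by recovered volume over starting volume. If 800 µL became 1,000 µL, a 2 mL dish would need 25 µL.

Sample before addition and around one, three and five hours afterward, with water controls for both leaf ages. Convert counts to concentrations and deduct each dish's baseline.

Finally, describe the result as a response to large components, since fatty acid conjugates and short peptides may be lost.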